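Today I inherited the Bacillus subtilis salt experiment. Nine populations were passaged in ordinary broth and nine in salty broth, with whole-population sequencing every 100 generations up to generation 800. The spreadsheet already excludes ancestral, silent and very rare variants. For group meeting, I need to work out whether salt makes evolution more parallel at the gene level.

Normally I would gather every gene ever hit and compute Jaccard similarity, intersection over union, but that gives a one-sample blip the same weight as a sweep. If ordinary broth yields more private blips, its unions grow and salt looks more parallel without any difference in lasting change. Could I raise the frequency floor? Tall blips would still pass. Subtracting random overlap would barely move the scores.

So I need a second set of lists, restricted to mutations present in at least two samples of one population. I must count by mutation, or two unrelated blips in a gene would pass as persistence.

I will calculate the salt-minus-ordinary difference in mean similarity for both sets and shuffle population labels for the tests, since pairs share members. I will also compare blip-only gene counts across broths, depths and batches. A collapsing difference, with more blips on the less similar side, would point to dilution.

Arrivals at generation 800 cannot qualify, so I will try restoring the frequent ones. Both analyses go on my slide, with the persistent one supporting any claim about lasting change.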